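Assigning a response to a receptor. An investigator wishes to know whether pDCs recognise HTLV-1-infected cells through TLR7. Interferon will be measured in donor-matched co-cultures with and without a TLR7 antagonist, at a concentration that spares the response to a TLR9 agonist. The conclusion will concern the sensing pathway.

Adding an inhibitor and treating it as a block can fail when the inhibitor is an attachment competitor assumed to work on cell-associated virus. Heparin at 50 U/mL, for example, raises pDC interferon without detectably altering transmission.

This reagent, however, targets the sensing receptor. It lowers the co-culture response, and the preserved TLR9 response shows that the pDCs can still make interferon. No claim about transmission is involved. Run the paired cultures as planned, and read the fall in interferon as evidence of sensing through TLR7.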